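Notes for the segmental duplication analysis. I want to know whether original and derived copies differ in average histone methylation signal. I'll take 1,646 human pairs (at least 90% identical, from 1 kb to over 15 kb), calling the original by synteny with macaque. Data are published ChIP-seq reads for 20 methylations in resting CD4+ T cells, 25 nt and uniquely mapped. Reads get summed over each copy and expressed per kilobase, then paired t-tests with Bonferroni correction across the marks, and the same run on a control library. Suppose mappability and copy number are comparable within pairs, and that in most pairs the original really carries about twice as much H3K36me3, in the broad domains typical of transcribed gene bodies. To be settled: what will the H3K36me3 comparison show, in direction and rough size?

I need to ask what else differs between the two copies. With 25 nt reads and at least 90% identity, unique mapping discards much of the signal. But mappability and copy number are comparable within pairs, so that loss should scale both copies similarly and cancel in their ratio. Nearly identical pairs will simply be noisy. Differences in chromatin recovery might not cancel, but they would need to approach twofold to explain or erase the effect, and the control library should expose a bias that large.

Could a few narrow peaks dominate my sums? That is conceivable for a punctate mark such as H3K4me3, but here the H3K36me3 difference lies in broad domains, for which reads per kilobase is an appropriate summary.

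Background reads do not cancel in a ratio, because they add to both copies. If background were roughly a third of the derived copy's count, a true twofold difference would appear as about 1.7-fold.

I expect originals to show clearly higher H3K36me3, roughly twofold or somewhat less after dilution by background and by pairs without a difference. With 1,646 pairs, this should comfortably pass the Bonferroni threshold of 0.0025, while the control library stays near equality.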